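How far can I trust a number worked out on something else? I have been reading about clumping coated plastic beads with dissolved polymer. Scaling from long chains badly underestimates the dose of short ones, possibly because they slip into the coating, so a whole trial series can stay dispersed.

Monomeric StayGold fluorescent proteins also defy prediction. Purified, they look brighter than the standard, mNeonGreen, but in zebrafish embryos they are no brighter, and sometimes dimmer. Nobody knows why. In both cases, a wrong yardstick changes what a weak result seems to mean.

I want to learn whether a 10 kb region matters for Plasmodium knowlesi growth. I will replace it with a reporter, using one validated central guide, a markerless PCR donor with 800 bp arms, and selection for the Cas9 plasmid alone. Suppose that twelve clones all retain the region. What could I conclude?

My sense of a normal yield comes from elsewhere, and such yardsticks make a new system seem like the old one. Organisms in which distant arms barely work are my long chains and purified protein. Here, though, the forecast is too gloomy. I would blame distance, order another guide and overlook a possible growth defect.

P. knowlesi loses editing only gradually with distance. At 5 kb per side, a harmless replacement should reach about one parasite in seven with 400 bp arms, and half with 800 bp. Twelve negatives would therefore hint at a growth cost, without proving it, since those estimates rest on one locus. I will keep the long arms and one guide, run a matching replacement at a dispensable locus alongside, and clone earlier if only that control succeeds.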